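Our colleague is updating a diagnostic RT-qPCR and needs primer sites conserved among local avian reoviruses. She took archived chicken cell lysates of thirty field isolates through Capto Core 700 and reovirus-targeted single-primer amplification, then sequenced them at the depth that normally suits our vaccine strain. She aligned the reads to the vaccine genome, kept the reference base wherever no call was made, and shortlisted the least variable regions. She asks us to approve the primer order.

The order should wait, because uncovered positions filled from the reference will look perfectly conserved. Such positions could be common here. Resin and amplification typically leave just 1–5% of a field isolate's reads viral, since plenty of host RNA survives both. The culture-adapted vaccine can yield far more and is a poor guide to depth.

She should mask uncalled bases and measure each library's host and viral shares. For poorly covered isolates, the main repair is to deplete rRNA from the resin-treated extract before making cDNA. That means annealing DNA probes to chicken 18S, 28S and mitochondrial RNAs, treating with RNase H and then DNase I, and cleaning with beads. Amplification follows as before.

Most such libraries should be more than half viral. That expectation rests on few isolates, so she should verify it in a pilot and use those fractions to budget for 200× mean depth. She can choose primer sites after removing host reads, assembling de novo and confirming about 30× across each candidate region in every isolate.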